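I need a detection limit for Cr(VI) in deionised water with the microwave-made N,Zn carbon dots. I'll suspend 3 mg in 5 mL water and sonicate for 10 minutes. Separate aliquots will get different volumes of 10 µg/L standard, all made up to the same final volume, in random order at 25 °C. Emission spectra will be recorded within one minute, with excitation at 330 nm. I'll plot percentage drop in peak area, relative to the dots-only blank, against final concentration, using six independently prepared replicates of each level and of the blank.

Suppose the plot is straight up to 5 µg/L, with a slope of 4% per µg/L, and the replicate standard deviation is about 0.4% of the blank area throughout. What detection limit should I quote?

The limit follows from the blank scatter divided by the calibration slope, so I first want to check that both represent the real measurement. They are expressed on the same scale, as percentages of blank area. Equal final volumes mean that dilution of the dots cannot pass for quenching, and independently prepared blanks capture pipetting and dispersion variability as well as instrument noise.

I do wonder whether quenching is still developing during that first minute. If it were, differences in reading time would add scatter that grows with chromium concentration. At 5 µg/L the drop is 20%, so a variation of just 5% in how far quenching had progressed would contribute one percentage point of scatter. The observed standard deviation is only 0.4 points and stays constant from the blank upwards, so timing cannot be contributing much. Random order also guards against slow drift posing as a slope. Even if quenching has not reached equilibrium, a reproducible early reading gives a valid limit for that procedure.

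I also wonder whether the limit requires much extrapolation. The threshold signal is three times 0.4%, or a 1.2% drop, and the response would have to bend substantially near zero to change the concentration this represents. A straight plot with uniform scatter gives me no reason to expect that, although standards near the limit would demonstrate it directly.

I'd quote a detection limit of about 0.3 µg/L Cr(VI), roughly 6 nM, calculated as 3σ/slope = 3 × 0.4/4. The 3.3σ convention gives 0.33 µg/L, and the 10σ quantification limit is 1.0 µg/L. I'd state that these are final concentrations in the measured mixture, in deionised water at 25 °C, read within one minute, with linearity up to 5 µg/L.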